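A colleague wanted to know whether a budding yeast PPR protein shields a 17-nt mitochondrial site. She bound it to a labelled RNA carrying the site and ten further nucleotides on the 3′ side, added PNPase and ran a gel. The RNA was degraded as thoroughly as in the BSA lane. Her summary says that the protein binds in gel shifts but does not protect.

That conclusion is premature. Ten spare nucleotides may let PNPase load and then digest through the occupied site. She should repeat the digest with an RNA ending in a 3′ hydroxyl 0–1 nt after the site, and compare the remaining full-length band with a protein-only lane. Even partial survival counts if it is dose dependent and absent from BSA and nonbinding RNA controls. Boundary mapping belongs in a separate Dis3 digest of tailed RNA. Evidence for this effect is slim and varies between labs, so she should run both designs together.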